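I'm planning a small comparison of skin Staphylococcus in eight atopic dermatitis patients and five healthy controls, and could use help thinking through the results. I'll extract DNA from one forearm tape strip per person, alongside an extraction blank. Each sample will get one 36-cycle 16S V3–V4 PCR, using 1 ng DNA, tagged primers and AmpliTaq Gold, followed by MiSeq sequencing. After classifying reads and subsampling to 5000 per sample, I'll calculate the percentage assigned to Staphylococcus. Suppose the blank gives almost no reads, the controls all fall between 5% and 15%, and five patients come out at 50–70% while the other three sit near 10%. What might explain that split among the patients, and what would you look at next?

I start from the fact that routine 16S profiling grew up on material rich in bacteria, such as stool and soil. It assumes that plenty of bacterial templates enter the PCR and that they outnumber reagent contaminants. A tape strip yields little DNA, much of it potentially human, so I should check both assumptions.

Could a single 36-cycle reaction turn 10% into 60% by chance? If only 1% of the nanogram were bacterial, I would still have roughly 3000 genomes, or around ten thousand 16S copies. Sampling and early-cycle noise would then shift the result by about a percentage point. A fifty-point jump needs a reaction founded on a handful of molecules, and that should scatter the controls too, yet they all sit between 5% and 15%.

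Reagent contamination also looks too small, since the blank is almost empty after the same amplification. Lysis and copy-number biases can shift the percentages, but with uniform processing they are unlikely to create a sixfold split among patients.

I would therefore read the split as biological. Most likely, five patients have staphylococcal overgrowth, probably S. aureus, at the sampled site, while three do not. That fits atopic dermatitis, in which dominance tends to accompany active lesions and more severe disease, and recedes with remission or treatment. I would first compare lesional status, local severity, and recent antibiotics, topical steroids, antiseptics and washing. Next I would examine exact sequence variants to separate S. aureus from S. epidermidis, backed by nuc qPCR or culture. Finally, I would measure total 16S and S. aureus copies per strip, to distinguish real expansion from the loss of other bacteria. Resampling through flare and remission would show whether the split reflects lasting differences between patients or simply their state that day.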